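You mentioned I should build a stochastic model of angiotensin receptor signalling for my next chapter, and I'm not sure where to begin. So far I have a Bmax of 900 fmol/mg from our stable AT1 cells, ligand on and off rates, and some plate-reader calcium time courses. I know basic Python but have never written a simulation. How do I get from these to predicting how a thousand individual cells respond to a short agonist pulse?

Start with a deterministic model of one cell, then run it a thousand times with parameters that vary between cells. Assuming your Bmax is per milligram of total protein, and 0.2 ng protein per cell, you average roughly 100,000 receptors per cell (fewer if it is membrane protein). At that number, binding noise is usually small beside differences in expression.

Write four equations covering occupied receptor, desensitised receptor, IP3 and calcium, and solve them with SciPy's solve_ivp using LSODA. Get binding working first, checking that half the receptors are occupied at koff/kon. Integrate the pulse and washout separately so the solver cannot skip the pulse.

Next, draw receptor numbers from background-corrected flow cytometry intensities, including negative cells, scaled to that average. Uncloned pools, even Flp-In, can range from undetectable to very high expression, because selection only guarantees antibiotic resistance. Without flow data, hold the overall average fixed and compare lognormals with coefficients of variation from 35% to 150%, with none, a quarter or half of the cells negative. If these trial scenarios change your conclusions, measure the distribution.

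Keep your binding rates fixed and fit a few downstream parameters so that the simulated population average matches your calcium traces at all concentrations together. Then predict the fraction responding, peak height and latency.

Plate averages cannot distinguish every cell responding halfway from half responding fully, so test this with one Fluo-4 imaging session. If cells oscillate, use the Li-Rinzel calcium model. If you need random channel opening, or only tens of receptors are occupied, add Gillespie simulation with GillesPy2.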